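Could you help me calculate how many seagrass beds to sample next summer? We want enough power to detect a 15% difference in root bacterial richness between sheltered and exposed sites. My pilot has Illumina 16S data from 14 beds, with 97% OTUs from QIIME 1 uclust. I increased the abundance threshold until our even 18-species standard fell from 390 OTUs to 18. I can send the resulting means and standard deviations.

OTU tables like yours combine common organisms, rare organisms and artefacts, which uclust can produce by the hundred. Your standard lacks rare organisms, so a threshold that cleans it can strip real root taxa and distort the means and variances behind your power calculation.

First screen the standard's extras for chimeras and contamination. Reprocess with UPARSE, mothur or a denoiser, which usually leave few artefacts. Begin filtering at 0.005% of total reads, checking what the roots retain at values either side. Then rarefy and calculate sample size at each value.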